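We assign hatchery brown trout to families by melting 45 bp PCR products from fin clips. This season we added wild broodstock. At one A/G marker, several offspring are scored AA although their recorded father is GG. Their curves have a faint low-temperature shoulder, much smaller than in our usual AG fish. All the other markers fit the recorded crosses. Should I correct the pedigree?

Keep the pedigree for now, and suspend this marker. A second heterozygote shape suggests that the father's G chromosome may carry another variant beneath a primer. Even at the 5' end, a mismatch can delay copying of that chromosome. The A product then dominates, fewer early-melting heteroduplexes form, and an AG fish passes for AA.

First rerun the odd offspring to rule out loading errors. If the shape holds, use outside primers to sequence roughly 500 bp around the SNP from one of them, an ordinary AG fish, a homozygote and the father. Examine every base of both primer sites. Sequencing the short product would simply show your own oligos at those positions.

If a site varies, substitute another marker, or move the primer and revalidate on about two dozen diverse fish, including wild ones. Sequence some apparent homozygotes too, since total dropout leaves no shoulder. The evidence on 5' mismatches is modest and not all will matter, so let the sequenced genotypes settle these fish.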